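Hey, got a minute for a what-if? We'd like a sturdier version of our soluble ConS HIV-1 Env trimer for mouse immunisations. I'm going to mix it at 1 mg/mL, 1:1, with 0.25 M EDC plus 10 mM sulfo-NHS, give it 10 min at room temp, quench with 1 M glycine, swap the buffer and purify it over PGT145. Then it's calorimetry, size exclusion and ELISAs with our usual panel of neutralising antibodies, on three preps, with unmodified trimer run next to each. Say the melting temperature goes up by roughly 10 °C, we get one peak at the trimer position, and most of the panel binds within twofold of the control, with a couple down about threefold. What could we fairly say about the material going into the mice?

Let's follow one trimer through. It spends ten minutes at 0.5 mg/mL in 125 mM EDC, where activated carboxyls join nearby lysines. It could get caught in an open shape or joined to a neighbour. But partners within the same trimer are far closer than other trimers at this dilution, and PGT145 then selects for an intact, closed apex. Our single size-exclusion peak argues against appreciable oligomers, and a large misfolded fraction would be hard to reconcile with that antibody panel. Those problems would mainly cost us yield.

Next, our trimer meets the glycine. Remaining activated esters are capped or hydrolysed, and the buffer swap removes the reagent, so it won't keep cross-linking while it waits. It does carry permanent changes, including lost charges and some attached glycine, and these could alter epitopes. Widespread damage would reduce binding across the panel, though. A couple of threefold drops look more like local modification or reduced flexibility, and matter mostly if those are the epitopes we especially want to target.

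Finally, it comes off the column and is measured. We are testing the purified product, after the elution stress, so we're looking at the same material the mice will get. The added bonds are covalent and won't reverse on dilution or warming to body temperature.

So, if all three preps agree, we can fairly say we have a substantially more thermostable, unaggregated trimer that largely retains its neutralising epitopes, with modest losses at two that we should name. That is a sound basis for immunising. We haven't shown that every molecule has the same cross-links, that non-neutralising epitopes are hidden, or that it lasts longer or elicits better antibodies in vivo. Running unmodified trimer alongside it in the mice will test whether the extra stability improves the response.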